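How can responding tissue appear to do nothing? Pieces of mouse intestine cultured overnight shed their villi, the small projections of the lining. These can carry the entire detectable gene response, so harvesting only the remaining piece misses it, despite good RNA yields. A sample can pass quality checks after losing the part that changed.

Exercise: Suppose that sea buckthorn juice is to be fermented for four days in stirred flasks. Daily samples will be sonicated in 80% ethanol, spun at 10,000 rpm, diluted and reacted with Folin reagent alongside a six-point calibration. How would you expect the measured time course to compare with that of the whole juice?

Solution: The supernatant, like the harvested tissue, is only what remains after a separation. The pellet, like the villi, goes unexamined, and probably carries reactive material. Readings should therefore be low. The particular shortfall in this juice runs from about a fifth to over a third and varies between samples, so a substantial rise could look nearly flat, even with excellent calibration.

Move clarification to the end, since filtering first also loses signal. Resuspend each extract, complete the reaction while it is cloudy, then filter through 0.22 μm Nylon 66 and read promptly at 760 nm. Process standards and blanks the same way. To size the loss, assay the first and last samples in both orders.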